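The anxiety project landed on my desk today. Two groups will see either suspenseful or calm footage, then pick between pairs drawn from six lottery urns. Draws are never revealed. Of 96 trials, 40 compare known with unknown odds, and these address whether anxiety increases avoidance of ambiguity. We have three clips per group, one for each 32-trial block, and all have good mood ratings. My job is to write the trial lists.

My instinct is to share the 40 trials evenly, but those ratings only tell me that each clip changes feelings. The effect on decisions can still drop steeply with every block, and equal shares might sacrifice a third to a half of it.

Assuming I need four early fillers, I can put 28 ambiguity trials in block one and the other 12 at the very start of block two, counterbalancing items between them.

Are those 12 worth including? If half the effect survives into block two, the pooled effect is R = 0.7 + 0.3 × 0.5 = 0.85 of its initial size. I will compare 28 trials against 40 using R/√(τ² + p(1−p)/n) and keep the higher scorer. Here n counts critical trials, while a pilot supplies the mean choice proportion p and the within-group variance of true proportions τ².

Either way, my preregistered test is the first-block group difference. Halving is a planning guess with little evidence behind it, so I will also try 70% retention and inspect the pilot's choices block by block.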